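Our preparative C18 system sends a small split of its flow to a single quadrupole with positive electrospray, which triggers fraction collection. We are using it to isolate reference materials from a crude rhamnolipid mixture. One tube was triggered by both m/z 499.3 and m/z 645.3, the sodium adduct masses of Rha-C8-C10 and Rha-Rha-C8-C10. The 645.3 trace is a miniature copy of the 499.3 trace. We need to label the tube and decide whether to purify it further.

Consider how each trace arises. Let c(t) be the concentration of one compound leaving the column. Every ion made from it rises and falls with c(t), whatever happens during spraying.

If that compound is a di-rhamnolipid, losing rhamnose gives a second ion 146 Da lower. If it is a mono-rhamnolipid, some molecules can apparently capture rhamnose released by others, giving a weak ion 146 Da higher. Both routes yield the same two masses under one apex, so the heavier ion need not be the parent. Two real compounds would normally give two apexes, with the di-rhamnolipid first.

A faint heavy trace copying a strong light one thus points provisionally to Rha-C8-C10 alone. However, a heavily loaded preparative column may merge real pairs, and the addition mechanism is inferred from limited evidence.

The collected liquid never entered the source, so test it. Rerun an aliquot on an analytical gradient that resolves mono- and di-rhamnolipid standards, or record an HSQC spectrum. A single anomeric correlation near 4.6–4.8 ppm and 99–100 ppm indicates one rhamnose, although traces can escape NMR. If confirmed, label the tube Rha-C8-C10. Further purification cannot remove an ion that the detector creates.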